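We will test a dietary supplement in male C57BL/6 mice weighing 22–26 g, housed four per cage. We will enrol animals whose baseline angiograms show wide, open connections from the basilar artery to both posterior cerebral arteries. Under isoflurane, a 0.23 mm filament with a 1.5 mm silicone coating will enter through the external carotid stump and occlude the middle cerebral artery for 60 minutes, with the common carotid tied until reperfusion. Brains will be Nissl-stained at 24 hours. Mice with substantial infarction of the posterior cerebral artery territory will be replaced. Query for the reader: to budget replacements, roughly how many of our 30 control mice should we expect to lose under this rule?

Posterior infarction is a familiar nuisance of filament occlusion in C57BL/6 mice, but its reputation comes from unselected animals, often given long-coated filaments. Two things combine in that setting. The silicone covers the origin of the posterior cerebral artery from the internal carotid, and the connection from the basilar artery is too small to supply the territory from behind. A replacement rate borrowed from such animals is useful only if both conditions carry over.

The first is much weakened here. With the tip seated at the anterior cerebral artery, a 1.5 mm coating should cover the middle cerebral origin while often sparing the posterior one. The margin is small, and a shallow placement could still obstruct it. The second condition, however, has been removed at enrolment. Wide, open connections allow the basilar artery to feed the posterior territory even when its carotid inlet is blocked, and requiring them bilaterally makes the operated side irrelevant.

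Tying the common carotid lowers pressure in the ipsilateral circle, but this recruits flow through precisely the vessels the authors have selected for. Diversion of that flow forwards is unlikely to starve the territory through a wide connection. Severe hypotension under isoflurane, a thrombus or a misread angiogram could defeat the protection, but these are sporadic events. The 0.23 mm diameter is reasonable for this weight and gives no cause to expect systematic injury.

Scoring could add an occasional exclusion. Small hippocampal or deep lesions can follow obstruction of the anterior choroidal artery or perforators, and swelling at 24 hours blurs boundaries. Such patches should seldom amount to substantial posterior infarction on Nissl sections. Deaths and failed occlusions fall outside this rule.

Expect to lose about one of the 30 controls, plausibly none to three, and budget three replacements. I am fairly confident that losses will be this low, although the exact figure is a judgement from the anatomy. The protocol needs no change on this account.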